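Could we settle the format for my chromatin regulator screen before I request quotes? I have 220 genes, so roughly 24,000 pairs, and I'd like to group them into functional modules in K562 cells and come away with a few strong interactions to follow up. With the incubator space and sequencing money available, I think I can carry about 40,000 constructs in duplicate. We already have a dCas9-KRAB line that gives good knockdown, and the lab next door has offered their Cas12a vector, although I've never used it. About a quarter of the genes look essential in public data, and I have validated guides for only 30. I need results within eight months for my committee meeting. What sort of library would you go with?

I'd use a dual-guide CRISPRi library in your dCas9-KRAB line, crossing all 220 genes against about 40 anchor genes, with two guides per gene. Modules come from similarity between interaction profiles, so you don't need every pair. Partial knockdown also suits your essential genes, and learning Cas12a could cost you months.

Put 440 targeting guides and 20 non-targeting controls in one position, and 80 anchor guides and five controls in the other. That gives 39,100 constructs, including the single-gene measurements needed for scoring. Spread the anchors across complexes, favouring validated guides and moderate growth defects. You'll directly test about a third of the pairs, which should leave plenty to follow up.

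Anchors give any two genes about 40 shared partners to compare, versus about 24 if you scattered the same number of pairs randomly, which should help with finding similar genes and imputing untested pairs. That advantage may not hold everywhere, so before ordering, mask a dense public K562 map down to a third both ways and check which recovers it better.

First, spend six to eight weeks on a single-guide pilot with five guides per gene from hCRISPRi-v2. For essentials, choose guides that slow growth moderately, since very sick cells leave no room to detect negative interactions. For genes without a phenotype, take the top-ranked guides and spot-check by qPCR.

For the quotes, assume 500-fold coverage: infect about 70 million cells per replicate at 30% transduction and keep at least 20 million at every passage. Sample after selection and 10 to 12 doublings later, with 20 to 40 million read pairs each. Sequence both guides directly, because lentiviral recombination uncouples them from distant barcodes. Allowing two months each for the pilot, cloning, and screening with analysis leaves two for validation or delays.

If testing every pair matters more, one guide per gene fits in about 24,000 constructs plus controls, but one bad guide then spoils a gene's whole profile. With only 30 genes validated, I'd choose that only after a very convincing pilot. Cas12a is better saved for follow-up on paralogues that need complete knockout.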